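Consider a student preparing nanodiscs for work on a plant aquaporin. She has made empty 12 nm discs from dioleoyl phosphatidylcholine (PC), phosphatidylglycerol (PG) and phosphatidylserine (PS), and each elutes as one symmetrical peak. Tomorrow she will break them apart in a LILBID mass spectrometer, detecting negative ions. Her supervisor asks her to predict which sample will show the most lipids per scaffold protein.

She should predict a tie. Although losing water strengthens polar bonds, the anionic, hydrogen-bonding headgroups of PG and PS do not keep extra lipid on the scaffold. Its contacts are mostly with tails, which may be why. To rank such samples, look first at the chains and disc size. Dioleoyl chains give similar counts for all three headgroups. Short saturated chains cut PG retention by nearly half but leave PC high, and smaller scaffolds carry somewhat less. These rules are approximate, so she should check them with replicates at constant laser energy.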